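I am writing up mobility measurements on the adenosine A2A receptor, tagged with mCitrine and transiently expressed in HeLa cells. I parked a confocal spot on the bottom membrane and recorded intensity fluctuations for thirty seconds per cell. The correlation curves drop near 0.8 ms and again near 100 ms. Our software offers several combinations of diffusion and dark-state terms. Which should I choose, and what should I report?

Choose two diffusion components, one planar and one three-dimensional, with a single microsecond dark state. Your 0.8 ms drop is too quick for lateral receptor motion, which makes blinking an attractive explanation. But a 10 nm membrane occupies very little of a focus 2 µm long. Receptors on internal membranes cross that focus too. Treating them as blinking exaggerates both the dark fraction and the surface count.

Enter these expressions:

G(τ) = P(τ)[(1 − f)M(τ) + f·C(τ)]/N + G∞

P(τ) = 1 − T + T·exp(−τ/τT)

M(τ) = 1/(1 + τ/τslow)

C(τ) = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))]

Here N is the apparent particle count and G∞ is the baseline. Fix the focal aspect ratio s using a reference dye. Seed τT at 5–10 µs and bound it well below τfast. With your calibrated beam radius w₀, calculate D = w₀²/(4τD). Expect around 0.1 µm²/s at the surface and 3–20 µm²/s inside.

Before processing everything, remeasure several cells with the pinhole twice as wide. This is your strongest test, because crossing a larger volume takes longer while blinking barely changes. An unchanged fast time belongs to photophysics after all.

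Then add four supporting checks. First, fit an exponential in place of C and inspect the weighted residuals, since adjusted R² may not separate the models. Second, raise the focus into the cell, looking for a larger f with steady diffusion coefficients. Third, if feasible, label only surface receptors with an impermeant dye, which should remove most of f. Fourth, blot membrane and cytosolic fractions for mCitrine. Full-length protein restricted to membranes, with no loose tag, supports an internal membrane source.

Report both coefficients and f, naming the quick component "fast intracellular diffusion." Its amplitude gives a molecular fraction only if both species are equally bright. Vesicles are an unproven carrier, and the interpretation rests on adrenergic receptors, so let your own controls decide.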